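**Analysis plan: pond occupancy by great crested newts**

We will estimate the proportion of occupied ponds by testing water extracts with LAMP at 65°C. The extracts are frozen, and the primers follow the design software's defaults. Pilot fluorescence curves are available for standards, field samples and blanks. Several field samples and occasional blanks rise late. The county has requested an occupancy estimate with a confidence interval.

LAMP signal depends on stems that fold within one strand, which probably explains why F1c and B1c can work well below their default length and Tm. Shorter versions often give less primer-derived background. Scoring our present late curves as detections could inflate occupancy, while discarding them could lose ponds with little DNA. We will therefore settle the primers first.

**Candidates.** Both segments will be shortened together at their 5′ ends to approximately 17, 15-16, 14 and 12 nt. Their nearest-neighbor Tm targets, calculated for each segment alone, are 57, 52, 47 and 40°C. All other primer sequences stay fixed.

**Selection.** Every pair will receive four positive and four no-template reactions lasting 90 minutes. Its worst blank will be classed as minimal signal, weak endpoint signal, amplification after 45 minutes or earlier amplification. The quickest pair in the best class advances. If none is clean, we will change target site.

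**Validation.** Because trimming's effect on sensitivity is uncertain, we will test dilutions in pond extract, plus about 20 negatives.

**Estimation.** We will then fix the calling rule, test the extracts in replicate, and fit an occupancy model allowing for imperfect detection.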